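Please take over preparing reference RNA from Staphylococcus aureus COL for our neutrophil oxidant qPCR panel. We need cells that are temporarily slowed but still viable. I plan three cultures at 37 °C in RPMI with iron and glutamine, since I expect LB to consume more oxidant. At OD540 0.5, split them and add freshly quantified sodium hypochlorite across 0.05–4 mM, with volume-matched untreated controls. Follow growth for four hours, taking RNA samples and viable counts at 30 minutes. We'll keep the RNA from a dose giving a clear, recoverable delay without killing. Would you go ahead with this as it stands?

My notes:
Before I book the shaker, I should think about what the added hypochlorite becomes. RPMI is leaner than LB, but it still contains several millimolar amino acids, including about 2 mM glutamine. Methionine and other sulfur compounds will consume the smallest doses, and much of the rest will rapidly form chloramines. Exposure will therefore not scale neatly with the nominal concentration. Still, the series spans eightyfold and the dose is chosen by its effect on the cells, so an inactive bottom end costs me little.

Does it matter that COL will mostly meet chloramines? It would if we were defining a response specific to free HOCl. We need reference RNA for a neutrophil oxidant panel, though, and chloramines are themselves products of neutrophil chemistry that oxidize thiols and damage proteins. They should provoke relevant transcripts. The iron may alter the baseline of Fur and PerR targets, but each untreated control comes from the same split culture.

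Optical density alone could fool me, because killing followed by outgrowth of survivors resembles a pause. The viable counts address that. Staphylococcal clusters can hide modest losses, and chloramines may keep acting beyond 30 minutes, but extensive killing is hard to reconcile with both preserved counts and a prompt return to normal growth. Starting at 0.5 also leaves limited room before the controls plateau in RPMI, yet following the whole curve should reveal an early delay without my relying on final densities.

Would the cells be transcribing at 30 minutes? An overwhelming dose could shut expression down, while a trivial one could be over already. A dose that holds viable cells back at sampling time and then lets them recover falls between those cases, and that is the one we are keeping.

I'll run it as written with the three cultures. I can't predict the winning concentration, but I am fairly sure the series will contain one that gives suitable reference RNA.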